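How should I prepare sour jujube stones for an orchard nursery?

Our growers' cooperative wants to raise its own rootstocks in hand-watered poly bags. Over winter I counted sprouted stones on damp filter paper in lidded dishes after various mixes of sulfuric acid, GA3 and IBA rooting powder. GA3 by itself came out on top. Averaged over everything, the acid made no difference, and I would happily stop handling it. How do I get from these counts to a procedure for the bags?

Keep both the acid and the powder until you have tried them together in the bags. With stony seed, a gibberellin soak can win in dishes and do no better than untreated seed in soil, while a combination that looked poor gives the most plants.

One possible reason is that a dish keeps hormone against the stone, whereas watering carries it off, so the stone may need etching to admit enough. Powder may also encourage mold only where it stays wet. This explanation is untested, and the evidence for reversal comes from a different species, so check jujube as follows.

1. Use your dishes to choose doses, and read each combination separately. Acid can hurt without IBA and help with it, which averages out to nothing.
2. Work out an acid exposure on small batches of jujube, looking for a thinned stone with an unharmed seed inside. Use a fume hood, face protection and acid-resistant gloves.
3. Prepare six lots of around 70 stones: untreated, acid, GA3, IBA, acid with GA3, and acid with GA3 and IBA. That is enough to show big differences, and the last two lots tell you whether the powder earns its place.
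4. Do any acid step first, since it would degrade the hormones, then neutralize, rinse and dry. Give the GA3 soak next, then drain and dry. Put the powder on last so that it is not soaked off.
5. Sow in your usual bags and soil, intermix the lots, and water as you would the crop. This is the step that matters most.
6. Keep counting for two months or longer, because emergence from soil can lag weeks behind sprouting on paper.
7. Fit a binomial model to live seedlings out of stones sown. When you include the dish counts, add a treatment-by-setting interaction.

Adopt the winner from the bags. If nothing comes up at all, test viability before blaming any treatment.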